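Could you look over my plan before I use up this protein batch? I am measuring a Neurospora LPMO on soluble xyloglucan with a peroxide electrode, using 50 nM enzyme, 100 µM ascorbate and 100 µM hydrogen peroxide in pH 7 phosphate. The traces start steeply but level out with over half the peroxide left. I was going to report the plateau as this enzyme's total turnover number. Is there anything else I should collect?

Yes, because that plateau may partly belong to your buffer. Phosphate can shorten an LPMO's life while sparing its initial rate, though few enzymes have been checked.

First, add fresh enzyme at the plateau. If consumption resumes, the original enzyme was inactivated. Next, repeat in MOPS at the same pH and temperature, comparing starting slopes and total turnovers separately. Finally, lower ascorbate and xyloglucan independently in both buffers. Phosphate can slow reduction around tenfold, but this costs product only once re-reduction limits turnover, so look for a growing gap. Report each value with its buffer.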